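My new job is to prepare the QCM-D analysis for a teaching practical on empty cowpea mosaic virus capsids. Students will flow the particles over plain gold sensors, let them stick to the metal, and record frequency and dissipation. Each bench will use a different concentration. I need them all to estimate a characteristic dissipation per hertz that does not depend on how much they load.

Can I just have them extrapolate? I would avoid that with vesicles on tethers, where ΔD/|Δf| gains about 40% per tenfold fall in signal and the intercept follows the chosen window. But these capsids adsorb straight onto the metal, and directly adsorbed virus particles lack that power-law behavior. The standard treatment applies.

I'll specify one buffer, overtone and normalization for the class. Each bench will zero both traces before binding, plot ΔD/|Δf| against |Δf|, fit a line through the low-coverage region, and hand in its value at zero shift.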